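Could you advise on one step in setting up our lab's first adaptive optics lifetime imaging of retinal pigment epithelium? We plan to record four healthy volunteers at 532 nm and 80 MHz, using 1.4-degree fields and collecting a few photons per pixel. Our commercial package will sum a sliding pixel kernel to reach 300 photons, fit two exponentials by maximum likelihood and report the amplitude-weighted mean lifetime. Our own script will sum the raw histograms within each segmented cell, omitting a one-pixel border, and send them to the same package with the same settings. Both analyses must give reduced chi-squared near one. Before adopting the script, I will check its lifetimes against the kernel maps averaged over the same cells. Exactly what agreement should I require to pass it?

The tempting criterion is agreement within a few percent, since both routes use the same recordings and fitter. That requires the kernel map to be an unbiased reference.

Instrument response errors and incomplete decay between pulses are shared inputs, as is any bleaching, so they are unlikely to be the main source of disagreement. Border handling could matter more, because the kernel draws photons from excluded borders and neighbouring cells. Averaging fitted lifetimes also differs from fitting a pooled decay when a cell is heterogeneous.

Even a uniform cell could show disagreement, however, because of the 300-photon target. That count poorly constrains two lifetimes and their relative amplitude, and maximum likelihood is not generally unbiased at low counts. The amplitude-weighted mean is especially sensitive to the short component, which in pigment epithelium may approach the instrument response width. Averaging many kernel fits reduces scatter but preserves bias.

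For illustration, a cell with 400 retained pixels at three photons each supplies 400 × 3 = 1,200 photons, so its fit would probably carry less bias. A correct script could therefore fail by being more accurate than its reference. Reduced chi-squared near one cannot settle this, since quite different parameters fit sparse histograms equally well. Nor can four volunteers average away a bias common to all of them.

No percentage agreement with the cell-averaged kernel maps should therefore be required. Instead, give the script masks identical to selected kernels, with border omission disabled. Pass it if the summed counts match exactly in every time bin and the lifetimes match within the package's numerical repeatability, using identical starting values and instrument response.

Two precautions apply. Check the actual cell masks and border removal against a few independently summed cells. Then randomly thin the cell histograms to 300 photons, refit repeatedly, and compare the average with each full-count fit to measure the shift caused by photon count alone.

A correct script should almost certainly pass the identical-input test. A systematic offset from the kernel maps is likely to remain, although reports of it vary from lab to lab, and its size and direction cannot be predicted from these details.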